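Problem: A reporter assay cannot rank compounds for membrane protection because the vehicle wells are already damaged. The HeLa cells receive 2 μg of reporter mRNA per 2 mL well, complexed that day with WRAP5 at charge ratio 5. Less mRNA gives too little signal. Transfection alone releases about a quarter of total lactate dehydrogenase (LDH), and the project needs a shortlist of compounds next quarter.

Assemble the particles about a month before screening and store them, already mixed, at 4 °C. Fresh WRAP5 particles can injure membranes at this dose, whereas stored ones can be much gentler and still express well. Subtracting the background would leave you ranking compounds in injured cells.

Support for this remedy is limited, so first run stored and fresh particles on the same plate and blot. Screen with the stored batch if LDH release drops, preferably well below 20% of full lysis, and expression remains adequate. If both signals vanish, suspect lost material.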